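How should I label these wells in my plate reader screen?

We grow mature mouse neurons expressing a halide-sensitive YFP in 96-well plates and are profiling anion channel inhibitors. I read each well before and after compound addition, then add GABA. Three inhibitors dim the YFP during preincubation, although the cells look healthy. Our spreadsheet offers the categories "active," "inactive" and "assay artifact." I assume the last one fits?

Wells can dim when an inhibitor depolarizes neurons and chloride flows in through whichever pathways remain available. Acid also quenches YFP, so brightness alone cannot justify an artifact label.

Rerun those compounds and vehicle in normal buffer and in gluconate buffer containing roughly 8 mM chloride. Dimming confined to normal buffer favors real entry. Dimming in both points toward pH or compound optics. Include pH indicator wells, since the swap itself can shift pH.

Then measure each compound's effect on sister cultures in current clamp. Depolarization is only suggestive until you show that holding voltage steady prevents the dimming.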